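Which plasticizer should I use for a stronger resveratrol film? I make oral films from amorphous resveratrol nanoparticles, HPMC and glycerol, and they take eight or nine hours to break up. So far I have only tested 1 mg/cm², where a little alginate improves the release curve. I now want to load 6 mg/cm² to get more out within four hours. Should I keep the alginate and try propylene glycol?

Neither choice is likely to decide the outcome. Your stronger film could deliver less resveratrol in total, because amorphous particles can supersaturate a long-lived gel and probably precipitate there. Plasticizer changes and additives useful at low loading should not be expected to fix that. Cast the 6 mg/cm² film now and compare its released mass per area with your existing film, since evidence across drugs is thin. If delivery drops, replace the HPMC with something that disintegrates sooner, starting with hydroxypropyl starch, and retest at the full loading.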